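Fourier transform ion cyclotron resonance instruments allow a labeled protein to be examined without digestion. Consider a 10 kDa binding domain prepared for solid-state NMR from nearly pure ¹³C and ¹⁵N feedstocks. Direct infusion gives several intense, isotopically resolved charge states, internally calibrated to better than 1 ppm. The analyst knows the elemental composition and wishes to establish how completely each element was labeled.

The customary approach is to edit the abundances in a natural-abundance simulator, but the result can be less accurate than the spectrum. Near full enrichment, MATLAB's isotopicdist with otherwise default settings may be wrong by more than 15 ppm for proteins and 5 ppm for peptides, whichever instrument supplied the data. Its Fourier settings and mass reference are the likely cause. The evidence is sparse, so neither a fixed correction nor a wider window can replace the checks below.

1. Generate centroids directly, for example with emass. Such calculators combine atomic distributions successively, pruning negligible terms. At each nominal mass, pairs with probabilities p and q give abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P.

2. Validate the calculation. At 100% enrichment it should reproduce, well within 1 ppm, the unlabeled monoisotopic mass increased by 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen. At the working enrichment, its mean should equal the summed abundance-weighted atomic masses.

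3. Compare it with the measured peaks, allowing for charge. If a well-calibrated spectrum lies many ppm away, investigate the software first.

4. Search a grid of both enrichments, refining to 0.1 percentage point. Normalize each pattern to a maximum of 100, match within 1 ppm, and give unmatched simulated peaks an observed intensity of zero. Minimize RMSE = √mean[(simulated − observed)²]. The two isotope shifts differ by 6.3 mDa, so tolerances of 2–5 ppm admit a valley of false solutions. Where 1 ppm is unattainable, measure one enrichment separately and fit the other.

5. Plot the RMSE surface and look for a compact well below about 10. Distrust boundary minima and fits to weak signals.

6. Examine the envelope. Excess width or a surplus low-mass tail suggests mixed enrichment levels. Because the model assumes uniform labeling, report a range in that case.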